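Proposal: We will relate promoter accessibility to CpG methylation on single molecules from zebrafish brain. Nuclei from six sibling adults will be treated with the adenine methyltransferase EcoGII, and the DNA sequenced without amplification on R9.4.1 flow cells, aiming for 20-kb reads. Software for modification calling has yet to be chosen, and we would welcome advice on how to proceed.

Review: Cell mixtures often raise objections, but both measurements will come from the same molecule, and hence the same cell.

They will also come from the same stretch of current. Where marks overlap in a signal, a classifier can misread one in the other's presence, probably through unfamiliarity with the pair. Open promoters will receive the most 6mA, so CpG errors of unknown direction could track accessibility and distort the relationship you seek.

I would avoid Megalodon's all-context model, convenient as it looks. It loses much of its CpG accuracy on Hia5-labelled R9.4.1 reads, and I suspect the same with EcoGII, which deposits the same mark. Specify Nanopolish or nanoHiMe for CpGs, since these hidden Markov model callers tolerate 6mA, and call adenines separately in roughly 50-bp windows. Confirm the choice on amplified DNA left untreated or given M.SssI, EcoGII or both. A suitable caller should distinguish methylated from unmethylated CpGs about equally well with and without EcoGII.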